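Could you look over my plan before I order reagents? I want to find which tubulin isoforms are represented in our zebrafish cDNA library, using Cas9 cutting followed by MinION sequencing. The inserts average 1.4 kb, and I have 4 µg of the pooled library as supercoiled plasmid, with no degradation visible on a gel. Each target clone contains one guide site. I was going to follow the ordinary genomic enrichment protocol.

Your plan is sound. The cDNA that causes trouble in this protocol is linear, amplified material. It has huge numbers of free 3′ hydroxyls, which remain after dephosphorylation and apparently capture adapters that go on to tie up pores. That is when ends need capping with terminal transferase and ddGTP.

Your inserts sit in closed circles, so they have no free ends, however short they are. Capping would cost you hours and some sample for little benefit.

Dephosphorylate as usual to deal with the occasional broken plasmid or host DNA fragment, and heat-inactivate the enzyme. Then cut with your Cas9-guide complexes, add dA tails, ligate adapters, clean up on beads and load. Pipette gently throughout to keep the other clones circular. A single cut opens each target plasmid for ligation, while uncut circles cannot accept an adapter.

Check that reads start at the guide sites. Include the vector in your reference, because a complete read will cross one part of the insert, then the backbone, and finally the rest of the insert.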